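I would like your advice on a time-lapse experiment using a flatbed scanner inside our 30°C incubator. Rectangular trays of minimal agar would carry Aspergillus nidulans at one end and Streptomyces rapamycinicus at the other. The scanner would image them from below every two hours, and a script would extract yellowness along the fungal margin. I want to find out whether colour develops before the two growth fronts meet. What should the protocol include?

Your trays have nutrients throughout, so the scanner will be imaging dense mycelium. This bacterium does induce yellow pigment before contact, but the colour seems far less visible in such growth than in thin mycelium on nutrient-free agar. A flat trace could therefore mislead you, however often you scan.

Cast the trays with agar containing just 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. Supply food through two opposing 15 mm wells, using appropriately supplemented Aspergillus minimal agar for the fungus and M79 agar for the bacterium. Each plug gets 1 µL of spores, at 5 × 10⁶/mL for Aspergillus and 5 × 10⁸/mL for Streptomyces.

Keep a matching fungus-only tray in every scan, fix the exposure, and run for seven days. Have the script measure the thin growth on the side facing the bacterium and subtract the corresponding control value. Take the first sustained rise as the onset of visible colour, and report the gap between the fronts in that frame.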